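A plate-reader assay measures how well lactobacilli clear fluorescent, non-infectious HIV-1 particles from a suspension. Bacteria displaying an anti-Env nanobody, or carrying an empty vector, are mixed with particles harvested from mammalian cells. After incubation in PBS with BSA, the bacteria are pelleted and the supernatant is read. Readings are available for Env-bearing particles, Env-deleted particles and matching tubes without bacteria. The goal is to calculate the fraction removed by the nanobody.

Particles leave the supernatant through both nanobody capture and natural adhesion. Define removal as R = 1 − F/F₀, where F and F₀ are blank-corrected fluorescence with and without bacteria.

On the display strain, Env-bearing removal is approximately C + A, capture plus adhesion. Env-deleted removal is a separate adhesion term, B. Subtracting gives C + A − B, which equals C only if A equals B. However, B can exceed A, probably because producer-cell glycoproteins on Env-deleted particles bind bacterial lectins. BSA does not occupy those sites, and the answer comes out too small.

Two steps follow. First, shrink B by including 50 mM methyl-α-D-mannopyranoside during binding, also in the bacteria-free tubes, with stocks matched by p24. Second, estimate A from Env-bearing particles on empty-vector cells, giving C ≈ R(display) − R(empty vector).

The lectin explanation is unproven, and some particle preparations may not respond. Run all four pairings with and without sugar, checking that Env-deleted removal becomes low on both strains while C holds. Omit the competitor for mannose-recognizing binders or when measuring total clearance.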